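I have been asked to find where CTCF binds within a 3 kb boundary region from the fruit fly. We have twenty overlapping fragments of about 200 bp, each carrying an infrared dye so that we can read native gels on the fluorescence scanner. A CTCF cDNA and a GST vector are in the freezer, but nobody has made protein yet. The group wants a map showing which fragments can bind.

Most people would start by expressing the eleven zinc fingers, since they read the motif and should purify easily. But the fly fingers can miss real sites that the whole protein shifts, and a sensitive scanner cannot detect a complex that never forms. I could not interpret the gaps in my map.

So I will clone the entire coding sequence behind GST. E. coli can make enough active protein. I will check for an intact fusion, calculated at about 120 kDa, and try cooler induction if it degrades.

Each fragment gets 0.2 µg of protein for 15 minutes at room temperature, in buffer containing zinc and poly(dI-dC), before running on a cold 3.5% native gel. I also need GST alone, a known site and unrelated DNA as controls.

I will leave a fragment blank on the map only if it stays unshifted through a full-length titration that shifts the known site. The legend should say that this maps the ability to bind, because occupancy in flies needs chromatin immunoprecipitation.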